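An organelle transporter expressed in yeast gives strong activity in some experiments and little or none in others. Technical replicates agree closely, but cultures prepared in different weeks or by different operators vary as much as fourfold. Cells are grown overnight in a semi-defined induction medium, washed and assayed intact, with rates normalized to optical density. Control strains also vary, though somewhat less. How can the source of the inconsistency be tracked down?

The likeliest source is the physiological state of the cultures at harvest. Tight technical replicates and variable controls point to differences between preparations, and overnight induction is sensitive to inoculum age, glucose carryover and aeration. Start by expressing existing results relative to the same-day control and plotting them against harvest density, medium batch and operator.

Next, have two operators each grow cultures from the same preculture and medium, then each assay both sets. Differences that follow the culture implicate growth, while those that follow the assayer implicate washing, delays or substrate preparation. If everything agrees, compare medium batches and independent precultures, since yeast extract lots and plasmid loss are the next suspects.

Save a pellet from every culture for blotting. If activity tracks transporter abundance, look at induction and compare colony counts on selective and nonselective plates, since yeast extract can weaken auxotrophic selection. If abundance is steady, check viability and localization, and normalize to protein, because cell size and clumping distort optical density.

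For future runs, start from freshly streaked stocks, wash an exponential preculture and inoculate at a fixed density, such as OD 0.1 to 0.2. Fix the induction time, medium lot and delay before assay, and fill flasks to no more than a fifth. Include three independent transformants and a reference strain. If expression still fluctuates, integrate the construct.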